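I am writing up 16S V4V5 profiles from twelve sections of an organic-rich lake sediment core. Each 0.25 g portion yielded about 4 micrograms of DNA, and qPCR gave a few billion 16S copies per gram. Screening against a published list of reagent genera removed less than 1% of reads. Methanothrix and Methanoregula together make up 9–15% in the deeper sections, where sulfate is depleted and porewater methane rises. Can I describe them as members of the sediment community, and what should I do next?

Go ahead and report them as members of the sediment community. Plot their relative abundances against depth alongside sulfate and methane, state your primers and filtering rules, and describe the pattern as consistent with a methanogenic zone.

The origin of methanogen reads becomes a serious question when there is very little template, as in deep rock or sparsely populated groundwater. Methanogens can appear in extraction blanks, and contaminant lists built mostly from bacterial surveys let them through. In such material, even matching chemistry cannot support residence without sequenced controls that detect archaea.

Your extracts, however, contain micrograms of DNA, and the sediment holds billions of gene copies per gram. The traces introduced during extraction could not plausibly supply a tenth of that pool. Filtering has not inflated the result either, because removing 1% of reads multiplies the remaining shares by only 1/0.99, or about 1.01.

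Routine quality checks are enough for these abundant taxa, so there is no reason to delay the manuscript for a special investigation of their source.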